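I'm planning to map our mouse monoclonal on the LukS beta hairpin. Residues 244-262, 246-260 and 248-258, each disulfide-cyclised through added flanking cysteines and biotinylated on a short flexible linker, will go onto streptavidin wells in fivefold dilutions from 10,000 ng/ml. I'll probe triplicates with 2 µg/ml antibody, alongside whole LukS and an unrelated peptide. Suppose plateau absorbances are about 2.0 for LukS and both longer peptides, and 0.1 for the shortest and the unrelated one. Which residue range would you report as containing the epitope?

The colour in a well tells me how much mouse antibody survived washing, which depends both on how much peptide is there and on whether the antibody can bind it. So I first ask whether something other than LukS sequence could hold the antibody. Streptavidin, biotin, the linker and the added disulfide are shared with the shortest peptide, which reads 0.1, as does the unrelated control. If the epitope lay elsewhere on LukS, I would expect whole protein to read high and all the peptides to stay at background. Two overlapping peptides reaching 2.0 are hard to explain except by specific recognition.

Next I ask whether 248-258 could contain the contact residues and still read blank. Poor capture is unlikely, because biotin does the anchoring and 10,000 ng/ml should comfortably saturate ordinary streptavidin wells. Shape is a more credible explanation. Moving the disulfide inward could distort the hairpin turn or bring the loop too close to streptavidin, so the loss of signal does not prove that 246, 247, 259 or 260 touches the antibody. That limits how finely I can map the site, but it takes nothing away from the positive result with 246-260.

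I also wouldn't read equal plateaus as equal affinities. At 2 µg/ml, roughly 13 nM, an antibody binding bivalently to a dense surface can saturate the signal despite a weaker interaction. The outer residues of 244-262 might contribute some affinity, although they are clearly dispensable for binding here.

I would report the epitope as lying within LukS residues 246-260, the shortest tested segment sufficient for binding when cyclised. I would add that trimming to 248-258 abolishes detectable binding, through loss of either contact residues or proper presentation of the loop.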